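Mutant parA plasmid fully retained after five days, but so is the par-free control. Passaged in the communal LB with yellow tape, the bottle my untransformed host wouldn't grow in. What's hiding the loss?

My bet is that the yellow-taped LB contains antibiotic. Your untransformed host wouldn't grow in it, so any cell that lost the plasmid probably couldn't either, and both cultures spent five days under selection. This run can't tell you anything about the mutant yet.

Ask whoever made the bottle, then inoculate the host and a plasmid-carrying strain into both that LB and a fresh batch. If the host alone fails, and only in the yellow bottle, you have your answer by morning. Streak the host on your plates too, since it should grow on the plain ones and fail on the selective ones.

Restart in your own antibiotic-free LB with wild-type, mutant and par-free plasmids, three colonies each. Wash the selective starters, then dilute 1:1,000 daily for about ten generations per passage. Plate on plain agar at the start and each day, and patch 100 colonies onto selective and plain plates.

If the par-free control still holds after 50 generations, the likeliest reason is a copy number high enough for random segregation to maintain it, so move the cassettes into an unstable, low-copy backbone such as a mini-F lacking sopABC. If it's already low copy, check the map for a toxin-antitoxin module such as ccdAB, which would kill the cells that lose it.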